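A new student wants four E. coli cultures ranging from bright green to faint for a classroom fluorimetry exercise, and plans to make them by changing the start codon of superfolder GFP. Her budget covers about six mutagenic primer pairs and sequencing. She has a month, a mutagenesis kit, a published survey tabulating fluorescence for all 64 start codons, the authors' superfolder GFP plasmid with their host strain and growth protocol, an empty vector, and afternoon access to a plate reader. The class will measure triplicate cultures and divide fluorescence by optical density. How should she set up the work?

The main question is whether the tabulated brightness will carry over to her cultures. A start codon's output depends on the ribosome binding site, nearby RNA folding, plasmid copy number and host, so a ranking could shift in another construct. She has the same plasmid, strain and growth protocol, however, and the order should largely hold. Her plate reader will give different absolute numbers, which does not matter for a relative series.

Spacing is less certain. ATG, GTG and TTG are likely to sit toward the bright end, with a steep drop to codons such as CTG and ATT, and most others may be indistinguishable from background on her instrument. Since the existing plasmid supplies the bright culture, six primer pairs give her six candidates for three places, which should be enough to absorb a failed reaction or two similar signals.

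At the faint end, light from cells and medium could be mistaken for GFP, but the empty vector, grown and handled identically, measures that contribution. Bright cultures may grow more slowly, although dividing by optical density should leave an error much smaller than the gaps between levels. The protein itself should be equally bright throughout, because the initiator tRNA supplies methionine at these alternative starts too.

The work can therefore go ahead as planned. She should keep ATG and order primers for GTG, TTG and four of the stronger remaining codons, spread across the values in her table. Mutagenesis and sequencing should take about two weeks. In the third, she can grow the confirmed clones and empty vector in triplicate under the supplied protocol, read them as the class will, and keep the four best separated, with the faintest clearly above the empty vector. That leaves a week to spare.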